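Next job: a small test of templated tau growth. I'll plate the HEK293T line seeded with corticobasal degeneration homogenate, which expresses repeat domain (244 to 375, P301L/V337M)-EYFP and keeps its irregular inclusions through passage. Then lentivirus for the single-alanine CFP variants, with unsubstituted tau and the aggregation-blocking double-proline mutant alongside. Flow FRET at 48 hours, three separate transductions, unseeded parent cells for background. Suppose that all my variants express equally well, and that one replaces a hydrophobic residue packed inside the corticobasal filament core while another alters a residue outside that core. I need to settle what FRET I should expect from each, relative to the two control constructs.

FRET here depends on CFP-tagged tau joining the existing EYFP-tagged aggregates, so with equal expression it mainly reflects how well each variant fits the template.

One concern is that the fluorescent protein, at about 27 kDa, is roughly twice the size of the repeat domain and might drive amorphous clumping. To change your result, nonspecific association would have to supply most of the signal. That is unlikely, because these inclusions arose through seeding and persist through passage, while the parent carrying the same fusion stays soluble. This is how a self-templating amyloid behaves. The tags can sit outside the core on flexible tau sequence, and an irregular inclusion under the light microscope can readily be a tangle of ordered fibrils. Your double-proline construct also checks this directly, since it carries the tag but cannot form the required beta structure.

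The propagated fibril may also differ somewhat from the brain filament. The corticobasal core spans approximately residues 274 to 380, so your construct lacks its last few residues and carries two mutations. That could alter individual contacts, particularly near the C terminus, but nearly all the core sequence is present. A well-buried hydrophobic position will probably remain important.

Expect unsubstituted tau to give high FRET and the double-proline mutant to sit near the unseeded background. The buried hydrophobic-to-alanine variant should give clearly less FRET than unsubstituted tau, because it leaves a packing defect in each layer it adds. It may approach the double-proline level if it removes a large, central side chain such as isoleucine or leucine, while a less critical contact would give an intermediate value. The variant outside the core, which in this construct means roughly residues 244 to 273, should give FRET close to unsubstituted tau and well above the double-proline control.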